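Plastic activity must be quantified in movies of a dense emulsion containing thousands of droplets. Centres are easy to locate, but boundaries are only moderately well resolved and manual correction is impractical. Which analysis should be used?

Use the Falk and Langer nonaffine displacement, D²min, which needs only tracked centres. It fits a local affine deformation to each droplet's neighbourhood and reports the residual motion, so uncertain boundaries do not matter.

Link centres with a tracker such as trackpy, keeping motion between frames below about a third of a diameter, or predicting positions from the mean flow. Take neighbours out to the first minimum of the pair correlation function, typically 1.4 diameters, and include the second shell if fits are noisy. Use a fixed strain interval, starting near 1 to 2%, and normalise by neighbour count and diameter squared.

Set the activity threshold above the noise measured in a resting sample, group adjacent active droplets into events, and report the active fraction with its strain interval. Confirm that trends survive halving and doubling both threshold and interval. An isolated high value usually indicates a linking error, since real rearrangements involve several droplets.

D²min also picks up elastic nonaffine motion, so check that active regions show lasting neighbour changes. Under oscillatory driving, compare frames one cycle apart to isolate irreversibility. If actual T1 counts or orientations are required in a monolayer, use Voronoi neighbours (radius weighted for polydisperse droplets) and accept only swaps that persist for several frames.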